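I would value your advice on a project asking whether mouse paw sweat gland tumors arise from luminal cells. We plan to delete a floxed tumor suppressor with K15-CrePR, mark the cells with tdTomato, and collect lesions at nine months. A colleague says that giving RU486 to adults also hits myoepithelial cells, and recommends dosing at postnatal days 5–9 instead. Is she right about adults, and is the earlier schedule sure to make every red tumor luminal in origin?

Yes, she is right about adults. Both layers of the coil are labeled, and with tdTomato, two days of treatment at about seven weeks is enough to mark myoepithelial cells. A red tumor could then have come from either layer.

The earlier schedule is worth trying, but it is no guarantee. It has been reported to give purely luminal labeling at day 22 with LacZ. Findings vary from one lab to another, and your reporter might reveal recombination that LacZ misses. Most of your effort should therefore go into establishing which cells start out labeled.

1. Induce a pilot group on days 5–9, using tdTomato and the exact dose intended for the tumor study. House vehicle-treated litters separately, so that they show recombination without drug exposure.

2. Collect paws on day 22. Co-stain for K8 to identify luminal cells and for p63 or smooth muscle actin to identify myoepithelial cells. Count the red cells in each layer.

3. Accept the protocol only if luminal labeling is good and labeling is close to zero in both myoepithelial cells and vehicle controls.

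4. If it fails with clean controls, adjust the dose and repeat the pilot, or use another luminal driver. If the controls are red too, replace the reporter or driver and test again.

5. Once a protocol passes, induce the tumor cohort and give no more RU486. Nobody has shown that the selectivity lasts, so age vehicle controls alongside it. At nine months, stain both groups, including normal glands, to look for later leak that could pass for luminal descendants.

The reporter and your tumor suppressor allele can recombine at different efficiencies, so confirm deletion in the lesions as well. Staining a finished tumor cannot replace the pilot, since tumor cells can change their markers.

Set up the pilot litters now, and start the nine-month cohort only after they pass.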